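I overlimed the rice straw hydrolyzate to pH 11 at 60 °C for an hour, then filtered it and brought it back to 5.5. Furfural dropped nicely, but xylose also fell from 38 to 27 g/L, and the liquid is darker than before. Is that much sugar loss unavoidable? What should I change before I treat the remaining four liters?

No, losing 29% is avoidable, and milder overliming usually costs around 5 to 10% or less. Xylose degrades quickly at pH 11 and 60 °C, and the darkening fits that. Do check how much dilution came from the lime slurry and acid, since that may explain part of the drop.

I'd switch to pH 10 at 25 to 30 °C for 30 minutes. Cool the hydrolyzate first and add the lime slowly with vigorous stirring, because it dissolves gradually and the pH easily overshoots. Filter and acidify straight away, as degradation continues while the liquid is alkaline. Once it is at pH 5.5, leave it overnight in the cold and filter again to remove any further gypsum.

Before committing the four liters, try 50 to 100 mL portions at pH 9, 9.5 and 10. Measure xylose and furfural, then ferment each alongside a portion simply adjusted to 5.5. Choose the mildest treatment that ferments well, since yeast can cope with some residual furfural. Treat the rest a liter at a time so slow filtration doesn't extend the exposure.

If it is still too toxic, follow with 1 to 2% activated charcoal for 30 to 60 minutes, which removes furans and phenolics with little sugar loss. Neither treatment removes much acetate, so if that is high, ferment nearer pH 6.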